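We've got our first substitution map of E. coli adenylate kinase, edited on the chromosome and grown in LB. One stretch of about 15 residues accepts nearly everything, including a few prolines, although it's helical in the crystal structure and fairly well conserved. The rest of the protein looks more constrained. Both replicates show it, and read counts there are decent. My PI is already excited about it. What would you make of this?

I'd treat it as a probable artefact for now. A surface helix can accept many substitutions, but a conserved one accepting prolines as well is suspicious. Replicates and good counts don't exclude a systematic problem, especially if both came from one library.

Look first at stop codons within the stretch. Adk is essential, so internal stops should be lethal. If they look neutral, those scores aren't reporting protein function. Also check whether the boundaries match a tile, guide, oligo subpool or amplicon, which would strongly suggest a technical cause.

My leading suspect is that the variants you count aren't the cell's only copy of adk. You could be amplifying leftover donor, which you can fix with a first PCR using a primer outside the homology arms. Alternatively, a duplication or integrated donor may have preserved a wild-type copy. PCR and sequencing across the locus in a dozen colonies should reveal mixed alleles or unexpected junctions, and you would then rebuild that tile.

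Next, editing may have failed there, so the apparent variants are sequencing errors on wild-type reads. Those would be mostly single-base changes, at similar frequencies in an unedited control. Count only programmed codons with multiple changes, and replace the guide if necessary. If stops do drop but the whole tile is shifted upward, rescale each tile to its own stop and synonymous scores.

Check the harvest time too, since defective variants can outlast recovery and look tolerated. That alone wouldn't readily explain one stretch, unless its tile had less growth. If you sampled soon after recovery, passage in log phase for about 15 more generations, longer if variants are still dropping out, and see whether the prolines remain.

If stops die, the pattern ignores construction boundaries and it survives rescoring and passaging, it may well be real. Growth in LB can hide a substantial loss of enzyme activity, and prolines are often tolerated in a helix's first turn, so see where yours fall. Rebuild three or four variants individually, including two mid-helix prolines, confirm that each is the sole copy, and compete them against wild type at 37 and 42 °C and in minimal medium. Defects under stress would help explain the conservation. I'd show your PI the stop codon plot before anyone builds a story on this.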